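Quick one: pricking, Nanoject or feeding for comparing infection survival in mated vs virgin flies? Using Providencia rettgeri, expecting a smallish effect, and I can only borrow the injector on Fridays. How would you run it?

Use the Nanoject and make each Friday a complete block. Consistent dosing helps with a small effect, and weekly batches give you independent replicates. Pricking works well with P. rettgeri and is the better fallback if Fridays can't supply enough flies, though the dose varies more. I'd skip feeding, because mating changes food intake and therefore exposure.

Collect virgin females on Monday and randomize them to the two groups. Add males to one group on Thursday, then remove them on Friday, giving both groups equal CO2. Keep females at ten per vial, and check that the virgin vials produce no larvae.

Spend the first Friday piloting 23 nL at OD600 0.01, 0.1 and 1 in PBS, and choose the dose nearest 50% overall mortality. Then inject 60 to 80 females per group, plus 20 PBS controls each, on four Fridays. That gives reasonable power for a survival difference of about 12 percentage points. Alternate groups as you inject, keep the time of day fixed, and plate a few flies immediately to check the dose.

Score daily for a week, ideally twice daily for the first three days, and fit a Cox model with mating status and block. Flip both groups every two days, since larvae churn up the mated females' food. Many deaths will fall on the weekend, so arrange cover.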